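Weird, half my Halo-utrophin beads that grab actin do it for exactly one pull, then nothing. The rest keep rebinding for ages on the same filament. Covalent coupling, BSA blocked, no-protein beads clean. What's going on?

You're probably pulling the utrophin off those beads. Halo chemistry is covalent, but some protein can also adsorb to the BSA layer or ride along in small aggregates. It binds actin normally, then leaves with the filament on the first pull, while properly anchored molecules keep rebinding. No-protein beads can't reveal this.

To check, incubate Halo-utrophin with beads lacking only the Halo ligand, or block its tag with excess free ligand and couple as usual. If those beads still give single pulls, that points to adsorption. Spin the protein hard beforehand (about 100,000 g for 10 minutes), block the beads before adding it, and wash afterward with 0.5 M salt and 0.05% Tween 20. Make sure the ligand itself is attached to the bead, since ligand on adsorbed BSA can peel off too. If washing fails, switch to PEG-coated beads.

If that control is blank, the next suspect is a lone molecule unfolding and failing to refold. Cap the force at around 5 to 10 pN and rest the bead unloaded for a minute between pulls. Better survival then points to force damage.

Unless it's force damage, count a bead as active only after at least two loaded events, and check that control beads almost never pass. Report one-pull beads separately and keep them in the total tested, since calling them active would double your active fraction. Keep their events out of your lifetime fits, as they may measure anchor failure.

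Don't assume the long-lasting beads are single molecules, because they may simply have spares. Dilute until about 10% of beads are active, and fit only those that always rupture in one step.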